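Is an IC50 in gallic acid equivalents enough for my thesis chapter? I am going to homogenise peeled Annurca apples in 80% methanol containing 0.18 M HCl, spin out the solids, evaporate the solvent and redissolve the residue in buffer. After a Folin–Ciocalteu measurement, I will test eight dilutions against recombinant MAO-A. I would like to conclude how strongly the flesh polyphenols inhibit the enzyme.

Your only step that might exclude protein is the acidified methanol, and with Annurca flesh it lets thaumatin-like protein through. Expect tens of micromolar. The fraction containing it inhibits MAO-A at low micromolar levels, probably through the protein itself, although polyphenols travelling with it could be responsible. Your IC50 could therefore flatter the polyphenols.

Load extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE beside a known amount of protein, stain with Coomassie, and look near 33 kDa.

To remove that band, inject 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Protein emerges around 0.6 column volumes and polyphenols around 0.9 and 1.3. Release the last pool with 1 mL of 1 M NaOH and neutralise promptly.

Check that the polyphenol pools lack the band, and measure phenolic recovery. Then assay the starting extract, each fraction and the recombined pools together against matched buffer blanks. Use the recombined pools' IC50 for your chapter's claim.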